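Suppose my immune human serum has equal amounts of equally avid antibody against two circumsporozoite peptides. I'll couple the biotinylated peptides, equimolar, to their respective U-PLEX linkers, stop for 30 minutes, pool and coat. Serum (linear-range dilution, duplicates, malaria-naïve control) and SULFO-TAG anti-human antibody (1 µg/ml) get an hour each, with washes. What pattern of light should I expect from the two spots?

Each biotinylated peptide binds its own linker, and each linker then attaches to its matching spot. The stop step blocks spare biotin-binding sites before pooling, so the peptides should stay with their assigned linkers. Light from each spot then reports how much human antibody remains bound there after washing.

Could one linker immobilise much more peptide than the other and create an apparent difference in specificity? That would require a substantial difference in loading or spot capacity. The linkers all capture antigen through the same very tight biotin interaction, and they are made to be interchangeable, differing in which spot they recognise. I am supplying equimolar peptides under identical coupling and coating conditions, to spots of the same size. Small differences in loading are possible, but nothing here gives a reason for one large enough to make equal responses look like a dominant and a weak one.

The remaining steps are shared. Both spots see the same serum dilution for the same hour, followed by the same washes, detection antibody and read buffer. Equal concentrations of equally avid antibody should therefore give similar amounts bound, and the anti-human antibody should label them similarly. Because the serum is in the linear range, matching signals will reflect matching binding, without saturation forcing them to the same ceiling.

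The malaria-naïve serum should give low signals on both spots and provides the background for each peptide. The duplicates will indicate how much ordinary scatter to allow.

I expect two spots of about equal brightness, both clearly above the naïve control, with a background-subtracted signal ratio close to 1:1.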